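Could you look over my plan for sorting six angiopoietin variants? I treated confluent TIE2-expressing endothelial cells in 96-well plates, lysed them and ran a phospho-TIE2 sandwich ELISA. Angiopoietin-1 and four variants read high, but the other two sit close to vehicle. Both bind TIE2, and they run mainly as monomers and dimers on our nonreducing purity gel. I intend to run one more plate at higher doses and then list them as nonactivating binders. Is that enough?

Listing those two now could mislabel weak agonists as inactive. Poorly oligomerized angiopoietins may activate only small patches of TIE2 where cells meet, and an ELISA pools receptor from the entire well, just as a blot does. If a fraction f of the baseline signal rises k-fold, the well changes by 1 + f(k − 1). For illustration, tripling a tenth of the signal gives just 1.2-fold. Higher doses may not overcome that, and a strong angiopoietin-1 reading does not establish sensitivity to small responses.

The deciding measurement is phosphorylated over total TIE2 within intact junctions.

1. Grow the same cells to full confluence on coverslips.
2. Treat for one hour, titrating each variant from a few hundred ng/mL. Run vehicle, angiopoietin-1 and angiopoietin-2 alongside. The last shows what receptor recruitment with little activation looks like.
3. Fix, then co-stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei. Use one set of unsaturated acquisition settings.
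4. Code the images and trace contacts between randomly selected cells without viewing the phospho signal. Collect several hundred per condition.
5. For each contact, calculate (phospho-TIE2 − its background) / (total TIE2 − its background).
6. Compare with vehicle over three or more independent experiments, counting each experiment once. Vehicle variability tells you the smallest rise you could detect.
7. Check specificity with TIE2 knockdown or soluble TIE2, and seek functional support, such as TIE2-dependent lumen enlargement in spheroids in fibrin.

A variant that reproducibly raises the ratio is a weak, junction-localized agonist, and your ELISA still describes its overall strength. Call it nonactivating under these conditions only if imaging is negative too and the controls behave.

Support for this approach comes from a few ligands in TIE2-overexpressing umbilical vein cells, and low oligomerization remains a plausible but unproven cause. Report your cell system, lots and doses with each call.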